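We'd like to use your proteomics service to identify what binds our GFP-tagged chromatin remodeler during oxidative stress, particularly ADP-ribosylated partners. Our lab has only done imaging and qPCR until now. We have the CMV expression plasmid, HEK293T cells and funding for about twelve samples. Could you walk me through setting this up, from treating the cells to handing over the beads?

I'd run GFP alone and your fusion, each with and without peroxide, in three independent replicates.

First, blot pilot lysates from these four conditions for GFP and poly(ADP-ribose), or PAR. Excess CHD6 suppresses PAR production even with PARG inhibited, and your remodeler might too, hiding partners. If induction collapses, lower expression and retest. Biotin-PAR beads can still test whether the remodeler itself associates with PAR.

- Transfect one 15 cm dish per sample with about 10 µg DNA, using less for GFP to match expression.
- After 24 to 48 hours, apply fresh 1 mM hydrogen peroxide for 10 minutes.
- Lyse cold in 50 mM Tris pH 7.5, 150 mM NaCl, 0.5% NP-40, 2 mM magnesium chloride, benzonase and protease inhibitors. Include 10 µM each of olaparib and PDD00017273 to preserve ADP-ribosylation.
- Clarify, then rotate with 25 µl GFP-Trap for an hour.
- Wash three times in lysis buffer and three without detergent, then drain and freeze.

Confirm handover requirements with us. Proving that partners are themselves modified needs dedicated site mapping.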